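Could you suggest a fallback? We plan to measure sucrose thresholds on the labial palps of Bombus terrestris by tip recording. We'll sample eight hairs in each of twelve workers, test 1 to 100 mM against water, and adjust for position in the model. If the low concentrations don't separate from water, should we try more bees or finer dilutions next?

Look first at what you're comparing against. When the delivery alone evokes the response, a real effect struggles to stand out. In mice, a saline injection activates the same brain region as painful formalin, muddying the tagging of pain neurons unless labelling is delayed. Your sugar is delivered in water, which may excite some hairs and push the apparent threshold upward. Neither more bees nor finer steps would remove that bias.

On this bee's galea, hairs 4–6 fire more to water than hairs 1–3, and sorting can't distinguish those spikes from the main sugar neuron's. Because solutes suppress them, subtraction and additive position terms both fail, so only hairs 1–3 should supply thresholds.

The palps need their own map. Apply water at every position, and follow with a lactose series to check for a falling background. If some positions are quieter, use those in every bee, ideally choosing them now, before seeing any sucrose data.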